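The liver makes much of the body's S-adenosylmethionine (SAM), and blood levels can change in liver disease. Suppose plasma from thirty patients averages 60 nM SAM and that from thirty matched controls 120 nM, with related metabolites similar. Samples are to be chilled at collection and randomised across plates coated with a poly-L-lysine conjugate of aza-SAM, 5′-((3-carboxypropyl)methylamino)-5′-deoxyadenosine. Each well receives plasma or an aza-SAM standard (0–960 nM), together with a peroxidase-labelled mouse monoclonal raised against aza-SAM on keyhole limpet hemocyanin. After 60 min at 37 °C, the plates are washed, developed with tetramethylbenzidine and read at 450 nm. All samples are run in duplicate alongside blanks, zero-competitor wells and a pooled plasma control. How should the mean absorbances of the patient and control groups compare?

Let's start with what makes the colour. SAM in solution competes with the coated hapten for labelled antibody, and we wash away whatever stays in solution. Less SAM therefore leaves more peroxidase on the plate.

Now suppose we get beautiful standards and a reproducible pooled control, yet the groups look identical. Working backwards, we find that the immunogen, coating and standards are all aza-SAM, so nothing proves that the antibody binds native SAM. To erase the difference, it would have to bind SAM so weakly that 120 nM barely competes. How likely is that? The analogue keeps the adenosine, the methyl group and the neighbouring chain, and its tertiary amine can be protonated to mimic the sulfonium charge. It lacks SAM's alpha-amino group, but that is at the carboxyl end, the natural point of attachment to the carrier, where the antibody is least likely to be particular. We should therefore expect useful recognition. A modest affinity difference would bias concentrations read from the curve without changing the order of the groups, and a native SAM spike would measure that bias.

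We could also lose SAM while the stable standards stay intact. But its chemical half-life near neutral pH at 37 °C is roughly many hours to a day or so, so our incubation should cost only several percent. With chilled samples and the same handling, both groups lose a similar fraction, and the twofold difference survives.

Finally, related metabolites such as S-adenosylhomocysteine might compete. They would have to occupy most of the antibody to hide the difference. That is unlikely at their low plasma levels, and since they are similar between groups, they would at most narrow the gap.

So we expect the patients to have the higher mean absorbance at 450 nm, with both groups below the zero-competitor wells. We shouldn't expect exactly double, because the competition curve is sigmoidal.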